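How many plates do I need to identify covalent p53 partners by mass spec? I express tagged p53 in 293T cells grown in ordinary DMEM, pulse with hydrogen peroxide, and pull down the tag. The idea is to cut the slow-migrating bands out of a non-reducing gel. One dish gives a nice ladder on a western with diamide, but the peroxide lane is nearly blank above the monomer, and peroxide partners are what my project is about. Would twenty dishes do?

Most people would scale up first, but twenty dishes may just give you more monomer. Check your bottle. Ordinary DMEM often contains 25 mM glucose, in which a peroxide pulse leaves hardly any disulfide-linked p53, possibly because plentiful NADPH keeps reducing it.

Grow the cells in 5.6 mM glucose DMEM and give the pulse in that medium as well. This can make the ladder about as strong as your diamide one. A last-minute swap into PBS won't do it.

Start with single dishes, since the evidence is thin and nobody has pinned down the adaptation period. Compare your current medium with overnight and several days in low glucose, each with and without peroxide. Harvest early, starting around 15 minutes. Incubate with 100 mM N-ethylmaleimide in PBS for five minutes at 37°C, then lyse in buffer containing 100 mM iodoacetamide. After the pull-down, confirm that reductant collapses the ladder.

Scale up the best condition, and submit an untreated low-glucose sample too, so that you don't credit peroxide with partners caused by the medium.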